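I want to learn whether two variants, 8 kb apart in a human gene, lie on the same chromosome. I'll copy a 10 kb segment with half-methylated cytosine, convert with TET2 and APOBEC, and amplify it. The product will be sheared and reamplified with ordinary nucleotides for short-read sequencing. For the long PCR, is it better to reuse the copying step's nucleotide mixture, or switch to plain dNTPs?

People often worry that artificial methylation will disturb the sequencer, but your library amplification replaces it with ordinary bases. The more important matter is that switching would drop an ingredient just when a long, newly altered template has to be copied whole. Although the sequence changes are permanent by then, such templates can amplify poorly in a routine mixture. The cause remains unknown.

Only molecules spanning both variants can tell you their phase. With plain dNTPs you may recover few or none, and conclude that the variants are too far apart for this method.

Reuse the mixture. Having 5-methyl-dCTP in the PCR after conversion can give efficient amplification of 10 kb templates that otherwise fail, and the pattern is preserved. In 50 µl, try 100 µM each of dCTP and 5-methyl-dCTP, 200 µM of each other nucleotide and 0.3 µM of each primer. Use a long-range polymerase that handles both uracil and the analogue, allowing 10–15 minutes for extension. As the evidence comes from just one region, run a plain-dNTP tube beside it.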